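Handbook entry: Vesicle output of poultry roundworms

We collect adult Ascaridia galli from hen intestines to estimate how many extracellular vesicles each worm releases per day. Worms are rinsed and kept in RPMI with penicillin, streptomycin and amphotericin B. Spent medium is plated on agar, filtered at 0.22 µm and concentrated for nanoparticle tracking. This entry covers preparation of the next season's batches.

1. Wash at 37 °C in 0.9% saline with 10 µg/mL ciprofloxacin, 200 U/mL penicillin, 200 µg/mL streptomycin and 1.25 µg/mL amphotericin B. Give four 15-minute washes, then three one-hour washes, each in fresh solution. Gut worms can carry mycoplasma, which has no wall for penicillin to attack and often tolerates streptomycin. Ciprofloxacin is there to control it.
2. Keep all four drugs at half strength in serum-free RPMI, renewed daily, because organisms that survive washing can regrow.
3. Test every day's harvest by mycoplasma PCR as well as plating, and pool only those passing both. Mycoplasma generally leaves agar blank, can cross the filter and gets counted with vesicles.
4. Stop before motility falls, since deteriorating worms shed debris.
5. Process worm-free medium to measure background, and report particles per worm per day, since tracking also counts other objects.
6. Before adopting these doses, compare mycoplasma status, motility and vesicle activity with and without ciprofloxacin. The recipe rests on limited experience with pig roundworms, and its effects on vesicles are unknown.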